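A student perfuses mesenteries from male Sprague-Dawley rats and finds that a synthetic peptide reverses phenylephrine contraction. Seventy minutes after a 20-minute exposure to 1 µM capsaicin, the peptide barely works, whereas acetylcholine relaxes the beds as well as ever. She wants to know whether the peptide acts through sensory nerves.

Question 1. Has she demonstrated a neural mechanism?

No. Capsaicin releases calcitonin gene-related peptide, which can nearly extinguish stimulated endothelial nitric oxide (NO) production by then. Her dilator might need that NO.

Question 2. Why does acetylcholine still work?

Prostanoids replace the missing NO, and hyperpolarization persists.

Question 3. What should she measure?

She should isolate acetylcholine's NO component in companion beds using 10 µM indomethacin plus 70 mM KCl, before and after capsaicin. She should then check whether capsaicin still weakens her dilator, relative to vehicle, with NO and prostanoid synthesis both blocked.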